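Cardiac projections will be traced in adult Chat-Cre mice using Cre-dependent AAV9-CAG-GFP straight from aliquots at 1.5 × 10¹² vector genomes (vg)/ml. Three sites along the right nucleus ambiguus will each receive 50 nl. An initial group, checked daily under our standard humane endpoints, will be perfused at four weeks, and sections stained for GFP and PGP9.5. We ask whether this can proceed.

Using a preparation as supplied, near essential circuits and with a distant endpoint, made me check the arithmetic. An excess in such work may show itself only after an uneventful recovery. With AAV in the ventrolateral medulla, the reported consequence is sudden toxicity at two to three weeks, cause unknown, which removes mice before their tissue is due.

The customary tenfold dilution, however, is meant for concentrated stocks. Your aliquots already lie within the resulting range of 1–2 × 10¹² vg/ml, and 150 nl delivers about 2.3 × 10⁸ vg. This is the regimen reported to avoid late losses while labeling cardiac ganglia. I see no reason to dilute further, so inject the three sites as written.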